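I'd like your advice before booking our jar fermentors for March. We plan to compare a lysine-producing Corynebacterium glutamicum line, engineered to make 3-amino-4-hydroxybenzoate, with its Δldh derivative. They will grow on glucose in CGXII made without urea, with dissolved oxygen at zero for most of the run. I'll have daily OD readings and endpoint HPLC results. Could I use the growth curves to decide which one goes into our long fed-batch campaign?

No, because that would discard the better producer. Expect the mutant to reach roughly half the parent's biomass but about 1.7 times its titre. Urea improves its growth, for unknown reasons, and with urea it keeps pace early in fed-batch. Book replicate jars for both strains, with and without urea, at identical volume, stirring and airflow. Compare doses and measure titre, since urea's own effect on production isn't established. If growth improves without costing titre, run both in fed-batch with urea, and choose on final titre and yield.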